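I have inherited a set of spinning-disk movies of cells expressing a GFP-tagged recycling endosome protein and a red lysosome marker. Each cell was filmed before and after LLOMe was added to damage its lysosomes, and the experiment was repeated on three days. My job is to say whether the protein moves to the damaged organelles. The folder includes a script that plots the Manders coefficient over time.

I should draw line profiles across lysosomes before and after damage, and score proximity throughout if the peaks are offset. This protein travels on vesicles, which could park beside lysosomes while the Manders curve stays flat. Dividing lysosomal intensity by a surrounding ring could even make arrival look like departure.

For proximity, I will median-filter, top-hat-filter and threshold both channels. In a sliding square window, I count lysosome pixels (m), protein pixels (p) and their union (u), then calculate min(m/p, p/m) × (m + p)/(2u). I average over windows containing both channels and treat each day as one replicate.

I need separate pilot movies to fix the window size. Bleaching will shrink my masks, so I must also vary thresholds and track dropped windows. The index has only slight support, from mitochondria, so I will compare actual vesicle-to-lysosome distances with those after shuffling vesicles within the same region.

A rise would mean gathering nearby, with contact unproven. Before reporting no detectable movement, I need flat proximity and confirmed lysosomal damage.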